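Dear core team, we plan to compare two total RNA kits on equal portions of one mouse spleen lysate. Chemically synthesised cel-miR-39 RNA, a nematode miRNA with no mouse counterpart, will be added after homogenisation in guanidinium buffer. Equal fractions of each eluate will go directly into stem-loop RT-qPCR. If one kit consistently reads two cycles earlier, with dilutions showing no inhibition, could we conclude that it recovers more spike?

Spleen RNases are the obvious concern, but the guanidinium will have denatured them before your spike goes in.

A subtler issue is that two purifications may let through different amounts of DNA, which misleads whenever that DNA carries the sequence being measured. Stem-loop assays can detect DNA encoding a miRNA's precursor, probably because reverse transcriptase copies it. In plasmid-transfected cells, that inflates readings even when no-RT controls are clean.

This requires encoding DNA in the tube, and you have none. The mouse genome lacks this miRNA, and chemical synthesis leaves no DNA template behind.

So yes, with amplification near full efficiency, two cycles would indicate about four times the recovery of this spike. Send us the eluates as planned, and we will run equal fractions and compare Ct values across your replicate extractions.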